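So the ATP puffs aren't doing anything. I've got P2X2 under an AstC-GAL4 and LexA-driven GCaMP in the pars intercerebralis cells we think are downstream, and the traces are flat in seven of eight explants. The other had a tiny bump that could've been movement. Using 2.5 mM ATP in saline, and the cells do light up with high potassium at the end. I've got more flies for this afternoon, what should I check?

My best bet is that you're looking for a rise from an inhibitory input. AstC receptors are somatostatin-like, and inhibition of quiet cells can look flat with GCaMP. High potassium only shows that the cells can respond, though, so you still need evidence that ATP activates the AstC neurons.

1. Test that first, ideally with AstC-GAL4 driving both P2X2 and GCaMP. If you don't have those flies today, any working P2X2 and GCaMP combination will at least validate the ATP and delivery.
2. Check delivery by adding dye to the pipette and aiming at the AstC cells, or bath apply for 30 to 60 seconds. Your 2.5 mM is normally enough, but make it fresh and check the pH, since ATP acidifies saline. If that fails, try 5 mM, gently desheath, and confirm that the flies inherited both driver and P2X2.
3. Look for inhibition by raising baseline activity with modestly elevated potassium or a low dose of carbachol, then comparing ATP with saline. Record for several minutes, as peptide effects can be slow.

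Include flies lacking the GAL4 to catch leaky P2X2 expression, and treat the one bump as movement for now.

If the AstC cells respond but the targets stay flat, try synthetic AstC at 1 to 10 µM on the activated preparation, then a cAMP sensor with forskolin. Before ruling out the connection, also check with UAS-GFP and anti-AstC that your line labels the particular cells you think are upstream, since a peptide driver can miss some groups.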